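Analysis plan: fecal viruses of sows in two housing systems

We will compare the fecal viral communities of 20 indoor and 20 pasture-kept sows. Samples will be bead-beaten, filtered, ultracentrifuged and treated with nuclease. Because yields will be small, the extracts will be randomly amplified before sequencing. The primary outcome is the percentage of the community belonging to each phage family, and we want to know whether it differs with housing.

The usual precaution is to replace multiple displacement amplification (MDA), which favors small circular ssDNA, with sequence-independent single-primer amplification (SISPA) and then trust the read shares. However, enriched human stool can yield about 90% Microviridae reads with either. That observation rests on very few donors, varies between labs and isn't established for pigs, so we will test our own material first.

We will divide four extracts into unamplified, SISPA and MDA portions. In each portion, short-amplicon qPCR will quantify one resident Microviridae phage and one dsDNA phage, at several sites per genome because SISPA covers genomes unevenly. We will divide Microviridae copies by dsDNA phage copies and compare each amplified ratio with the unamplified one. That reference is essential, since two amplifications could agree and both be skewed.

If neither raises the ratio, we will examine enrichment and the animals themselves as sources of any dominance. If only MDA does, we will sequence SISPA products. If either does, the housing comparison will use abundances measured in unamplified extract.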